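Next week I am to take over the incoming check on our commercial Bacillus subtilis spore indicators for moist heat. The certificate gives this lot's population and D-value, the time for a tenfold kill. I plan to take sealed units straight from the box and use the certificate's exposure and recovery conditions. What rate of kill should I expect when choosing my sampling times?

A certified D-value comes from heating units of a particular lot under stated conditions, so it describes that preparation. Trouble arises when a time is carried across purities, since crude plate-grown B. subtilis spores die more slowly than purified ones in dense aqueous suspension near 90 °C.

My units will be the certified lot, used as supplied under the certified conditions. No change of cleanup comes between the manufacturer's measurement and mine. I'll expect roughly a tenfold drop per D-value over the certified range, and schedule my samples from the certificate.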